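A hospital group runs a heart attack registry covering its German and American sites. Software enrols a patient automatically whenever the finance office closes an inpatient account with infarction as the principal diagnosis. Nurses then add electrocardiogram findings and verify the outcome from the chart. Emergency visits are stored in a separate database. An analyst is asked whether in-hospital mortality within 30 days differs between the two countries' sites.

Question 1. Every outcome is verified. Why might registry deaths divided by registry cases still give an unfair comparison?

The nurses verify only those patients whom billing has enrolled. A death shortly after arrival normally produces an inpatient account in Germany but may produce an outpatient account in the United States. Around one in four hospital deaths from infarction happens on the arrival day, so losing a handful of patients can remove a substantial share of deaths. The sites with the fuller record then seem to perform worse.

Question 2. What should the analyst calculate?

She should first establish each site's rules for deaths before admission and tabulate deaths by day of stay. Unusually few on day zero suggest omissions. Next she calculates conventional mortality as deaths over cases, D/N.

For sites that omit early deaths, she counts emergency patients who died unadmitted with infarction listed first, E, and calculates (D + E)/(N + E). She adds neither onward transfers, who are counted where admitted, nor patients released alive, who probably had no infarction.

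If she cannot obtain the emergency database, she calculates (D − D0)/(N − N0) in both countries. Here N0 counts all stays with the same admission and discharge date, whatever the outcome, and D0 counts their deaths. She should use actual dates, because length-of-stay fields may round zero up to one.

She standardizes each version by age and sex, holds transfer rules constant, and reports conventional and aligned ratios side by side.

Question 3. How far can she trust the answer?

The evidence for these corrections is limited, so she should try both if possible, check their agreement, and see whether day-zero death shares converge once E is added. Repeating the analysis within ST-elevation infarction helps address case mix. Exclusion understates mortality, hides some early care and misses short overnight stays. A remaining difference does not prove unequal care, since severity, coding, stay length and prehospital deaths may differ.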